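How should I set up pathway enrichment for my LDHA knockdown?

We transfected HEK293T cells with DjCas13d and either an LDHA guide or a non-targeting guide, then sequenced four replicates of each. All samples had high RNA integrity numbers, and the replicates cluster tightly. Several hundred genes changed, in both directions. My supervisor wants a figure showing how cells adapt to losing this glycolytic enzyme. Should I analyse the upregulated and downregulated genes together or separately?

Before either analysis, establish that the list reflects loss of LDHA. Once Cas13d binds its target, it also cuts unrelated RNAs, and a plentiful message like LDHA activates a lot of enzyme. DjCas13d can then shift hundreds of genes both ways without visible rRNA damage. Your control guide never activates the enzyme, and replication only makes the artifact more significant. Enrichment could therefore describe a response to RNA cleavage.

1. Rank LDHA by transcripts per million in your control libraries. Treat the top 5% as risky, without assuming that everything below is safe.

2. Add the Cas13d transcript and any reporter to your reference and recount the reads. A fall in the targeted samples is a warning.

3. Transfect DjCas13d and hfCas13d separately, each with targeting and non-targeting guides and an untargeted fluorescent reporter. At 24 to 48 hours, calculate targeting signal divided by non-targeting signal for each enzyme. Values consistently under one suggest bystander cutting, as do extra bands below 28S rRNA. Normal results do not exclude it.

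4. If LDHA is abundant, as expected, sequence hfCas13d with the same spacer and its own non-targeting control. This matters most, because it usually gives comparable depletion with far fewer changes. Accept a few points less knockdown, and try other guides if you need more. Simply using less DjCas13d is not a reliable fix.

5. If the two enzymes reach similar knockdown, distrust genes that change only with DjCas13d.

6. Run enrichment on the hfCas13d results, with the genes tested for differential expression as background. Separate up and down lists are fine.

7. Verify the genes behind your main pathways with siRNA or CRISPR interference, since hfCas13d is not perfectly clean either.

The evidence for this preference covers few cell lines and targets, and labs disagree, so use steps 3 and 5 to see whether it holds for you.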